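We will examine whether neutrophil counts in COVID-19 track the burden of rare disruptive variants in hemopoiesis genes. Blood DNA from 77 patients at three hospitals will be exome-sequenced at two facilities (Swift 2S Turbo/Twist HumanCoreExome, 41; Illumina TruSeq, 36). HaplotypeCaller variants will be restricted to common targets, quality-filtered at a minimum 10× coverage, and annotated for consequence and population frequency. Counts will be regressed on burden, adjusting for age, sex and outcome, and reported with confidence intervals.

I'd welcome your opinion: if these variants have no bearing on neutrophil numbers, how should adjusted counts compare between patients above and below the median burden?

Let's follow a variant from blood to score. We start with leukocyte DNA, so acquired clonal mutations come along with inherited ones, and a neutrophil-rich sample could make a myeloid clone easier to detect. But most clones are too small for a germline caller to retain, and we adjust for age, so this should contribute little.

Next we fragment, capture and sequence. Swift's enzymatic fragmentation can create false variants, while either kit can leave poorly captured exons behind. Common targets and the 10× filter remove much of the coverage difference. Some artefacts may survive, and because they are absent from population databases, annotation can turn them into rare disruptive variants. Burden could therefore differ by facility.

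For that to reach our final number, the facilities must also receive patients whose neutrophil counts differ after adjustment for age, sex and outcome. Suppose they differ by a full standard deviation in burden and half a standard deviation in adjusted counts. We would get a gap of roughly 0.2 standard deviations between burden groups, against a 95% margin of roughly 0.45 with 77 patients. Both differences would have to be large to produce a convincing false association, and nothing given suggests such uneven allocation. Adding facility and hospital to the model is a cheap check.

So, if the variants have no bearing on neutrophils, we should see similar adjusted counts above and below the median burden, with a regression slope near zero and a confidence interval that will usually include zero.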